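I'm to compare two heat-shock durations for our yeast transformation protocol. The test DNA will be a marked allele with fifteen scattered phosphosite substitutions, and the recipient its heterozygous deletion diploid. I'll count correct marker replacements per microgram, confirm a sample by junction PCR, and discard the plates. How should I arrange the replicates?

Many dispersed changes will be entering beside a wild-type copy, so some may be lost even where the marker lands correctly, probably through repair or recombination. If I were testing this essential gene's function, that could give falsely normal haploids, and I'd have to sequence the whole allele in them.

But the loss misleads only when the conclusion depends on which substitutions remain. Mine concerns marker replacement, and no strain goes any further. A diploid with thirteen changes counts just as one with fifteen does.

Marker scoring and junction PCR therefore measure exactly what I need. I'll grow four independent cultures, split each between the two durations, use one DNA preparation throughout, and compare the paired yields.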